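In acrylamide-embedded 500 µm mouse cortex cleared of lipids in the detergent SDS at 37°C, an 18-hour antibody stain for NeuN (neurons) and Glut1 (blood vessels) reaches less deeply after three days of clearing than after two. Clearing longer to improve penetration therefore backfires here. Whether the deficit survives longer staining isn't established. Clearing may damage the sites that antibodies bind, or it may simply slow antibody delivery.

Both labels also worsen with longer clearing in similarly prepared human Alzheimer's brain. Extending clearing from one day to two does help NeuN in mouse cortex. The nuclear dye DAPI looks unchanged, so three days is fine for DAPI alone, but good DAPI staining cannot vouch for antibodies.

For NeuN and Glut1, start with this protocol.

1. Fix in 4% paraformaldehyde for 48 hours at 4°C, then embed in 4% acrylamide without paraformaldehyde. Targets differ: one dopamine receptor 2 antibody needs paraformaldehyde in the gel.
2. Clear for two days at 37°C in 200 mM SDS, 20 mM sodium borate and 20 mM sodium sulfite, pH 8.5–9.
3. Wash for a day in phosphate-buffered saline with 0.2% Triton X-100, then heat in that buffer at 50°C for one hour.
4. Stain at room temperature with 5 µg/mL fluorophore-conjugated antibody.

Heating and room-temperature staining each improve both labels, but aren't known to rescue longer-cleared tissue. Workable staining times are three days for 500 µm mouse sections and fourteen for 1 mm. In human tissue, confirm that the NeuN label marks neurons, because one NeuN antibody appears to accumulate off-target there.

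Results differ between labs, so check the clearing effect with your own tissue and antibodies. Check other brain regions too. Whole organs, long-fixed tissue and other clearing methods may need much longer than two days, so give them their own time course.

Clear matched sections for one, two and three days, and for your usual time. Wash equally and stain for 18–24 hours. Image the full thickness with identical settings, because surfaces can look alike despite differences deeper in. Compare background-subtracted brightness and the depth at which it falls to half its maximum. You need both, because weak binding can mimic deep penetration.

If your usual time is no worse, keep it. If it is worse, use the best shorter time that still lets you image the center.

If you need longer clearing for transparency, try staining a spare piece for longer. If its center labels well, adopt that staining time. Otherwise, use thinner sections that need less clearing.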